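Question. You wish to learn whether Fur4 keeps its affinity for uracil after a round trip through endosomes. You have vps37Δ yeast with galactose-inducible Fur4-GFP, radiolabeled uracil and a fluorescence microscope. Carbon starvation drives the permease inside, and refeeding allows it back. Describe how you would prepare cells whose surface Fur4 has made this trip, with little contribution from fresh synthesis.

Model answer. The preparation must stop the supply of new molecules while leaving old ones free to move. A cell-wide inhibitor achieves the first aim with no guarantee of the second.

Here the customary choice, cycloheximide, fails. Although the mechanism is unknown, 0.1 mg/ml prevents detectable recycling of Fur4 in this strain. There would be little transport to analyse, and permease stranded inside could be mistaken for permease inactivated by its journey.

I would therefore limit synthesis by promoter shutoff alone. After 90 minutes in galactose and 20 in glucose, I would measure uptake across a range of uracil concentrations. I would starve the remaining cells for about an hour, verify that surface fluorescence had gone, and restore glucose without cycloheximide. Once the surface signal returned, within about 60 minutes, I would repeat the concentration series and compare the two Km values.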